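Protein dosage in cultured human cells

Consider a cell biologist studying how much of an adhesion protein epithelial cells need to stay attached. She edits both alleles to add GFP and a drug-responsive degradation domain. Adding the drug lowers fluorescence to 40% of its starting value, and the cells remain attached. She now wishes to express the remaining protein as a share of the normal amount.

Measure the protein in both unedited and edited cells, with and without drug, using an antibody against the native protein, and compare attachment in all four groups. Editing alone can move expression up or down, and GFP cannot show this because unedited cells lack it. After correcting for loading, divide the untreated edited level by the untreated parental level, then multiply by the fraction left after treatment. If editing had doubled expression, her 40% would be 80% of normal, and continued attachment would reveal little about how much protein cells need.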